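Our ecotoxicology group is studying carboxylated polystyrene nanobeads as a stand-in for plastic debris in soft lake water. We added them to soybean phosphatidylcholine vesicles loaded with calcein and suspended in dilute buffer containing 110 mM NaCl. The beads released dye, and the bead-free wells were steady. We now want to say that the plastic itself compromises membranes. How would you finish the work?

Your 110 mM NaCl stands out, because it is far saltier than soft lake water and was present whenever beads caused release. Steady bead-free wells cannot tell you whether the plastic needs that salt. Citrate gold can show such a dependence, although whether polystyrene does needs its own test.

Exchange one vesicle batch into buffered sucrose by size exclusion. Divide it between sucrose and NaCl media sharing the same buffer and pH, each adjusted to the measured internal osmolarity. Record both with and without beads, holding the bead-to-lipid ratio constant. Add an osmolyte-free pair to check for sugar protection and osmotic leakage.

Lyse with Triton and express each signal F as 100 × (F − Fblank)/(FTriton − Fblank), with a separate blank for each medium. Check optical interference using free dye, and assess attachment and clumping by electron microscopy and light scattering.

Release in both media would show that added salt is dispensable. Release only in saline should be called salt-dependent and should not be extrapolated to lakes. Neither outcome establishes harm to organisms.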